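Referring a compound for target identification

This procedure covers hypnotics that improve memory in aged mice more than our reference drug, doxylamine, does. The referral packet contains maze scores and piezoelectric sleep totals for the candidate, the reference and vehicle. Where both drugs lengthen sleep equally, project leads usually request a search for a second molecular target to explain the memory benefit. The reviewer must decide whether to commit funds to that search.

1. Treat the sleep match as provisional. Piezo sensors can count motionless, sedated wakefulness as sleep, especially under antihistamines, so the candidate may simply produce more real sleep.
2. Require EEG/EMG for vehicle and both drugs at the tested doses and times, because each treatment has its own scoring error.
3. Check that confidence intervals for between-drug differences in total and NREM sleep exclude a substantial fraction of the gain. Otherwise, rematch doses by EEG and retest memory.
4. Defer funding until then, since there may be no second target to find.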